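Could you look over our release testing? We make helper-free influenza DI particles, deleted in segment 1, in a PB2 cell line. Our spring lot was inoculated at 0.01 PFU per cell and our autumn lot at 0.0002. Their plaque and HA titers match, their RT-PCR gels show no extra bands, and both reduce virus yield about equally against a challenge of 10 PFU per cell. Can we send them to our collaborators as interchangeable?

Please hold the shipment, because the autumn lot could pass all those tests and still be over tenfold weaker. Your cells make PB2, so the DI segment is unnecessary for growth. After a tiny inoculum, particles without it can multiply through repeated single infections, contributing plaques and HA but no competition. Your gel does not show how many particles carry the segment, and such a heavy challenge masks potency differences.

First, repeat the interference test in ordinary MDCK cells with a challenge of 0.01, equal doses of each lot and an untreated control. Titrate the output by plaques on ordinary MDCK cells, as HA also counts defective progeny.

Next, quantify particle RNA with a primer spanning the deletion junction, alongside segments 5 and 8. Divide DI copies by the mean of the other two. Use replicates, since qPCR and plaque counts can vary by nearly half.

If autumn suppresses less and has a lower ratio despite agreeing references, remake it, starting near 0.01, and retest. This explanation rests on limited, indirect evidence, so let your own interference results decide.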